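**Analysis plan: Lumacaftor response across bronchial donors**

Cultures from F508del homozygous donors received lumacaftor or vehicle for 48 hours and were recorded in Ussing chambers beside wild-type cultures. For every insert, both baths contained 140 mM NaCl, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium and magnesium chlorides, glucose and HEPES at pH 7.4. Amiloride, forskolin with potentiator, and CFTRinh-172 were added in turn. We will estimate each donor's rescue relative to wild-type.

Corrector-rescued F508del current depends on bath phosphate and apical sodium in a way that wild-type current does not. Percent of wild-type therefore understates rescue when either is missing. These recordings had about 3.6 mM phosphate and ample sodium on both sides, so that bias does not apply and the standard analysis will be used.

We will define I as the fall in current after CFTRinh-172 and average replicate inserts within each donor. Rescue will be reported as 100 × I(corrected)/I(wild-type), alongside that donor's vehicle value. No adjustment or repeat recording is needed.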